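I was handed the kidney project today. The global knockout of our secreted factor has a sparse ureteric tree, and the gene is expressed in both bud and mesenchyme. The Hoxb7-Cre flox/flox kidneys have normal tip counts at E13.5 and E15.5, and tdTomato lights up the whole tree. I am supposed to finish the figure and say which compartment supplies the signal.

I can't clear the bud yet. Tomato reports its own locus, and undeleted cells could be supplying everyone else. I'll measure floxed exon loss in sorted bud cells during branching, since even 80% deletion leaves 20–40% with a working copy. I'll also try an independent bud driver with Cre-only controls, because a later one can reveal what an early one misses. Other labs' experience is mixed, so our allele needs its own check. For now I'll write, "No defect was detected in Hoxb7-Cre mutants at E13.5 or E15.5; an epithelial requirement is not excluded."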